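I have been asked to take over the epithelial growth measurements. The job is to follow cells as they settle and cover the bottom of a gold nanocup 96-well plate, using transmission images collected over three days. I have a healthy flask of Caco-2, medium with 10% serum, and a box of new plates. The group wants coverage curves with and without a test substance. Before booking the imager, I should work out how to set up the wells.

The usual choice would be bare gold and about 10,000 cells, but that is likely to give me a faint, sparse signal. The sensor sees only material near the metal, and serum proteins alone leave adhesion weak. A thin, positively charged polyethyleneimine (PEI) film draws cells down and helps them spread, and for Caco-2 it tends to beat poly-L-lysine and collagen IV too. Coating and seeding enough cells are my priorities.

1. I will put 50 µL of sterile 100 µg/mL PEI in each well, blanks included, for two hours at 37°C.
2. I will wash twice with sterile water, because free PEI is toxic.
3. I will equilibrate with warm medium containing any test substance and then take the cell-free baseline, since both film and medium alter refractive index.
4. I will replace that with 100 µL of matching medium holding 20,000 cells, adjusted if my well area differs.
5. I will image every 15 minutes for 72 hours.
6. I will pick the channel that responds most to sucrose standards, probably red. For each frame, corrected intensity equals pixel intensity minus mean cell-free background. From that I will track covered area and amplitude.

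I expect a plateau around day three. I need images or crystal violet to confirm full coverage, and the coated blanks should stay flat. Even then, I cannot claim tight junctions.

The recipe rests on one line and one platform, and other groups have had mixed outcomes. So I will first compare coatings with bare gold and titrate PEI, taking the lowest dose that saturates the signal with consistent replicates and healthy cells. I will vary cell number too, as 20,000 may not be optimal. Some wells will stay uncoated in case PEI hides a treatment effect or binds the substance. If the question becomes matrix-specific adhesion, I will use that matrix instead.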